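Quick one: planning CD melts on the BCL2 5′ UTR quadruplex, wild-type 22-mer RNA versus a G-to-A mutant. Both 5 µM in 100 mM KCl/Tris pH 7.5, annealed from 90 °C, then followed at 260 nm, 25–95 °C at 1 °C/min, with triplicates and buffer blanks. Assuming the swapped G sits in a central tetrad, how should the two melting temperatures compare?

The mutant should melt lower. Adenine lacks the O6 carbonyl and N1 hydrogen that guanine uses to coordinate potassium and bond within a tetrad, and a central substitution disrupts stacking and the ion sites on both sides. As a rough estimate, I'd expect a drop of 15 °C or more, possibly with a weaker starting signal at 260 nm.

What could hide the difference is that RNA quadruplexes are very stable in 100 mM KCl. If both stayed folded to 95 °C, you would have nothing to compare. However, a central substitution is about the most damaging single change available, and even rescue by a spare guanine usually gives a weaker fold, so the mutant should melt within your range. If the wild type lacks an upper plateau, report its Tm as a lower bound, or repeat both in 1–10 mM KCl for an exact difference.

Either way, the ranking holds, and the wild type should have the clearly higher melting temperature.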